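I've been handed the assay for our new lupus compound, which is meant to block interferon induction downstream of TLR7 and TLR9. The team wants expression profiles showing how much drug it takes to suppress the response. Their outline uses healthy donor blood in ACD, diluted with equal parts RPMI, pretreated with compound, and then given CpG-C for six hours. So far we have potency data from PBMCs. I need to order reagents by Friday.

CpG-C is an oligonucleotide, and this time it is going into whole blood. That means I can't carry over the interferon response from our isolated cells. With ACD and six hours, I should expect mostly IL-1/NF-κB genes and possibly no interferon signature to inhibit. A flat MX1 in treated wells could even be mistaken for success. Swapping in ORN-8L would bring the same problem.

I'll order R837 and R848 for the blood assay, since those small molecules do induce interferon there, and keep the TLR9 question in PBMCs. R848 will bring inflammation too. A recombinant IFN-α well will tell me whether the cells can still respond.

I'll score IFIT1, ISG15, MX1, and RSAD2 apart from IL1B, IL6, TNF, and NFKBIA. Before fitting any inhibition curve, I want the drug-free stimulated wells at least twofold above each donor's baseline.

The evidence is thin and other groups' findings conflict, so I'll first titrate endotoxin-free CpG-C in blood and PBMCs from the same draws. It stays in the blood protocol only if I see interferon myself.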